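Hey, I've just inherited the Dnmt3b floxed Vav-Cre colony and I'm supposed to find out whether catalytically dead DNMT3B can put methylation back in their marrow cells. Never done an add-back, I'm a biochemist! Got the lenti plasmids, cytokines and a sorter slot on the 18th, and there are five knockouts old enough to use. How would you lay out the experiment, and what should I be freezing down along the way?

Split each knockout's cells three ways: empty vector, wild-type DNMT3B and dead DNMT3B of the same isoform. Add Cre-negative littermates with empty vector to define normal methylation. I'd use three knockouts, unpooled, and save two for a repeat.

Assuming your vectors have a fluorescent marker:

- Now, confirm genotypes, sequence the plasmids, make and titre concentrated virus, and practise on spare marrow.
- On the 14th, harvest leg and hip bones, enrich with c-Kit beads, and culture overnight in serum-free medium with SCF, TPO and FLT3L at 50 to 100 ng/mL each.
- On the 15th, transduce about 200,000 cells per arm on RetroNectin at an MOI around 20. Keep some untransduced for gating.
- On the 18th, sort live, marker-positive cells at matched brightness.
- Collect about 7 and 14 days later.

Freeze DNA pellets at harvest, sorting and each collection, plus RNA and protein lysates at the end. Bank spare marrow in 90% serum with 10% DMSO, and virus in single-use aliquots at -80°C.

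Your knockout cells can partly remethylate with empty vector alone, probably because cytokine culture keeps their DNMT3A high. Count only the gain over same-day empty vector as rescue, and use the harvest pellets to measure the drift in your medium.

Methylation loss in Dnmt3b knockouts can be modest, so find affected regions in fresh knockout versus littermate marrow by EM-seq or RRBS before relying on amplicons. Confirm deletion by PCR and comparable expression by western. A negative result only counts if wild type rescues. If the dead protein works, that's plausible, because it can stimulate DNMT3A, and knocking out Dnmt3a would be your next test.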